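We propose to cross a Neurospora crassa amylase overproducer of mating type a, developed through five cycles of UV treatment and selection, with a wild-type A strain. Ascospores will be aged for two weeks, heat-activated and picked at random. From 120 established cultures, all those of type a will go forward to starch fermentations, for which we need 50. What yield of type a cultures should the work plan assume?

Reviewer's comment: The tempting figure is 60, but it applies a rule about meiosis to the cultures that outlive it, and one parent has a long history of mutagenesis. Strains of that kind often harbour translocations and damaging mutations. If the spores that inherit them fail, neighbouring alleles are lost too, and random selection among the rest does nothing to correct it.

Should the a allele lie near such a lesion, the fermentations would be short of strains. At a frequency of 0.3, for instance, you would have only 36. Nothing in the proposal establishes whether this cross is skewed, or in which direction, so no firm yield can be promised yet.

Equal segregation should be treated as unverified for a parent like this. In Trichoderma reesei, RutC30 crossed with a CBS999.97 derivative gives only about 27% MAT1-2, probably because some spores die. Its MAT1-2 bias among high producers is merely an enrichment above that level. The number itself won't transfer to Neurospora.

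Please add a pilot of 50–100 viable isolates from these exact parents, typed against both testers before any amylase screening. State the expected yield as 120 times the measured fraction. Then resize the batch as 50 divided by that fraction, using its lower confidence limit for caution and adding a margin for sampling variation.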